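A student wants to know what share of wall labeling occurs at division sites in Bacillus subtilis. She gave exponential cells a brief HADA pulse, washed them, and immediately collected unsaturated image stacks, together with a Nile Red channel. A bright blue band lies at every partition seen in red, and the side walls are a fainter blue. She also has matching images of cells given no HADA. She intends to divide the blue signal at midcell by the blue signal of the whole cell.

A fluorescent D-amino acid reports wall building only where the probe is incorporated. Brightness comparisons therefore fail when a growing region takes up essentially none. This happens in live Deinococcus radiodurans after about half an hour in BADA, where septa remain dark and their growth must be followed with a membrane stain and a chase.

Here, every partition in the membrane channel has a blue band. The septa plainly take up this probe, so the student can use her intended ratio.

1. Describe each pixel. Its value is I = kq + B, where q is the retained probe contributing to that pixel, k is the detection factor, and B is background. This linear relation is reasonable because the images are unsaturated.

2. Estimate B from the cells given no HADA, imaged with identical settings. This accounts for camera offset and cellular autofluorescence.

3. Sum the slices of each stack, treating the controls identically. Outline each dividing cell in the red channel, and mark a band of consistent width around its septum.

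4. Add up the blue values in that band. For n pixels, the corrected signal is S = ΣI − nB, which equals k times the probe in the band.

5. Repeat for the whole cell. For N pixels, T = ΣI − NB, which equals k times the probe in the cell.

6. Calculate f = S/T. The factor k cancels, leaving the fraction of retained label at the division site. There is no need to halve the septal signal for its two layers, because both belong in the total.

7. Summarize f for each independent culture, and check that modest changes in band width do not alter the conclusion.

The band includes a little side wall, and labeling can reflect remodeling as well as synthesis. She should therefore report f as the share of incorporated HADA at midcell. Her existing images are sufficient.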